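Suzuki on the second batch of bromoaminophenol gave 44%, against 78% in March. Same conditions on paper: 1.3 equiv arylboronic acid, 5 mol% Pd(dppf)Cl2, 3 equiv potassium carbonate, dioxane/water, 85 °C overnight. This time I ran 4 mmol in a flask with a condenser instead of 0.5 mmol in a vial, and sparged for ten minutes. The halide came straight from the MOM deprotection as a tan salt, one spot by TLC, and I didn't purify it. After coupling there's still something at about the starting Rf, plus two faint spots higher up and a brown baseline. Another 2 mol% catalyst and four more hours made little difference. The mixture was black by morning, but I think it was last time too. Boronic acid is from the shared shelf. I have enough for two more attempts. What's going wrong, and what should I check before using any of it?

My best bet is that the unpurified salt left you short of base or of real bromide, and the boronic acid decomposed while the coupling crawled. Extra catalyst doing so little fits that. Black mixtures are common in successful Suzukis too.

1. The salt may carry extra HCl, water and solvent, all invisible by TLC. Its HCl and the phenol can consume two or more of your three equivalents of carbonate. Assay it by NMR with an internal standard, checking for residual MOM. If it's poor, neutralise with bicarbonate, extract into ethyl acetate and use promptly.
2. If you deprotected with HCl, some bromine may have been replaced by hydrogen or chlorine, particularly if it's para to the OH and ortho to the amine. Such electron-rich rings probably debrominate reversibly in acid. The chloride can hide by TLC and NMR and would barely couple, so check the salt by LC-MS for ions 44 (3:1 pair) and 78 below the ⁷⁹Br ion. If present, deprotect future batches with HBr (4 equiv acetyl bromide added slowly in dry methanol, −60 °C, then room temperature overnight), trying a little first.
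3. The boronic acid may have degraded or run out. The higher spots could be its protodeboronation and homocoupling products. Check it by NMR, or use a fresh bottle.
4. The flask may have admitted air or stirred poorly. Oxygen promotes homocoupling and turns aminophenols brown. Sparge for 20 to 30 minutes, add catalyst last, and stir hard under nitrogen.

Before using any more halide, run LC-MS on the crude and co-spot it with neutralised starting material. Surviving bromide with no boronic acid supports my guess, while both surviving points to base or catalyst. If the starting Rf spot has lost its bromine doublet, it's probably the chloride or debrominated material. If debromination is absent from the salt, use fresh dioxane and a shorter reaction. Check the aqueous layer too, since your product is amphoteric and extracts best around pH 7 to 8.

Then take just 0.5 mmol into the March vial setup, with assayed halide, 1.5 equiv good boronic acid and 3 equiv carbonate plus one per HCl, in 4:1 dioxane/water at about 0.1 M. Sample at one and three hours, adding another 0.5 equiv boronic acid if it runs out. If that works, run the rest in parallel vials.

If it still stalls, try 2 to 3 mol% XPhos Pd G3 with potassium phosphate in THF/water at 40 to 60 °C, which should also couple any chloride, or couple any remaining MOM ether and deprotect afterwards.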